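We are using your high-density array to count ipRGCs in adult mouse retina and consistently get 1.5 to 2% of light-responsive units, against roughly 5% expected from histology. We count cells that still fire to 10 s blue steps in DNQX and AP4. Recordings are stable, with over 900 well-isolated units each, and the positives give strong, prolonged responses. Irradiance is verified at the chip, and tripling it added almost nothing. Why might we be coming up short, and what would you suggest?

You're probably counting mostly M1 cells and missing weaker types, whose melanopsin currents may modulate synaptically driven firing but stay below spike threshold under blockers.

Add a second test before drugs. From darkness, interleave 10 s melanopsin-high and melanopsin-low steps, matched for both cone opsins (easier in red-cone knock-ins) and both bright enough to saturate rods. Require greater late or post-stimulus firing to the high step without a matching onset difference. Count cells passing either test as putative ipRGCs, since the two find largely separate populations. Results vary between labs, so check yield and false positives against melanopsin-knockout retinas.

If you're still short:

- Under blockers, try 60 s steps after 20 minutes of darkness, five minutes apart, and score slow, modest increases, including after offset.
- Raise potassium by 2 to 3 mM to expose subthreshold responses. Add ACET to exclude residual kainate receptor input.
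- Follow likely M4 cells, identified by sustained ON responses before blockers. If present but unresponsive, the assay is missing them.

Arrays also sample cell types unevenly, so check which subtypes your histology includes.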